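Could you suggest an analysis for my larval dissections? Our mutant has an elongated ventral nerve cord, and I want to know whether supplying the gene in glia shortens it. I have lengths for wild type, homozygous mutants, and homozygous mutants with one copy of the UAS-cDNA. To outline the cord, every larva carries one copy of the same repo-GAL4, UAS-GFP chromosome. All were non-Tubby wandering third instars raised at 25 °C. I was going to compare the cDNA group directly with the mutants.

Your comparison is the right one. This kind of experiment goes wrong when the rescue animals carry a driver that the comparison mutants lack. Because repo-GAL4 is a lethal insertion in a gene that glia need, it can worsen a mutant phenotype and conceal a real improvement. All your larvae carry the same driver chromosome, however, so any such effect is already in your baseline. You can proceed as planned.

1. Check that every cord was traced between the same landmarks, preferably with genotypes hidden. Count each larva once and plot the individual values.

2. Calculate the mean, standard deviation and sample size for each group. Confirm that the mutant cords are clearly longer than wild type.

3. Subtract the cDNA group's mean from the mutant mean. The standard error of this shortening is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its number of larvae. Report a Welch 95% confidence interval.

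4. Divide the shortening by the difference between the mutant and wild-type means. This gives the fraction rescued, with zero meaning no improvement and one meaning normal length.

5. Interpret the interval from step 3. If it lies wholly above zero, the construct shortens the cord. If it sits tightly around zero, there is little effect. If it is wide and includes zero, the question remains open.

6. State the full genotypes in your report, since the fraction describes rescue of the defect as it appears in this driver-carrying background.

If you find shortening, the ordinary follow-ups apply. Compare driverless mutants with and without the UAS-cDNA to test for leaky expression, and confirm the result with an independent glial driver after checking where else it is expressed. You need no additional cross to run the present analysis.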